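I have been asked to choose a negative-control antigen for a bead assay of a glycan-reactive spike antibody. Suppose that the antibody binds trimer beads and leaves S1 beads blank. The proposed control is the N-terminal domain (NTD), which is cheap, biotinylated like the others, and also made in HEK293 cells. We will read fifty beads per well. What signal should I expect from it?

This would have a small piece inherit a negative result from the larger piece around it. Binding isn't reliably inherited that way. Each construct has its own boundaries, which might change how a site is exposed or glycosylated, although the reason remains uncertain.

S1 is the parent here, and NTD is the untested part. If I declared NTD blank and it bound, I would call real recognition bead background, and subtracting it could erase the trimer signal.

So I can't predict a blank. An antibody can fail on S1 while binding NTD at trimer level, despite a common host. With so few examples, I can't predict a positive either. I will measure NTD and the receptor-binding domain beside trimer, S1 and S2 before assigning any control.

A domain that lights up is disqualified as a control and becomes a mapping lead. To claim it as the epitope, I would delete its N-linked sites one by one, complex-type sites too, and then verify the candidates as single and combined knockouts in intact soluble trimer.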